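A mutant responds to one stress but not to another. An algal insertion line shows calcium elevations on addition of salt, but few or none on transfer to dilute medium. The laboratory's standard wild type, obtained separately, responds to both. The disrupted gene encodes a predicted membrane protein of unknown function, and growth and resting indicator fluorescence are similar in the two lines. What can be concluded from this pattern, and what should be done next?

The line can generate calcium signals and may have a defect specific to hypo-osmotic stress, but this cannot yet be attributed to the disrupted gene. The wild type was obtained separately, so strain background is a serious alternative, particularly if the cell walls differ. Wall-deficient Chlamydomonas strains, often used to make insertion lines, can respond readily to salt yet stay silent on dilution. The wall may help cells sense swelling, but this is unproven and other algae may differ. Insertion lines also often carry additional mutations. Similar growth and resting fluorescence exclude neither explanation.

First obtain the actual parent, check each line's wall status (strain records and lysis in mild detergent), and test all three lines together, using at least three independent cultures. Apply a range of dilutions down to nearly pure water at constant external calcium, which distinguishes a shifted threshold from a lost response. Finish with salt to confirm that silent cells can report a signal, and include milder salt doses separately, since a strong stimulus could conceal a general defect.

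If the parent also responds poorly, background is the likely explanation, and the gene needs testing in a responsive, walled strain. If the parent responds normally, confirm the insertion and its effect on the transcript, then test for rescue with the wild-type gene in several transformants, alongside empty-vector controls. An independent allele is a good alternative if expression proves difficult. Cosegregation in a backcross also helps, although it shows only linkage.

Rescue would establish that the gene is needed for a normal response, without showing that it encodes a sensor or channel. Localising the protein and measuring swelling and any contractile vacuole activity would then help separate signalling from altered water balance.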